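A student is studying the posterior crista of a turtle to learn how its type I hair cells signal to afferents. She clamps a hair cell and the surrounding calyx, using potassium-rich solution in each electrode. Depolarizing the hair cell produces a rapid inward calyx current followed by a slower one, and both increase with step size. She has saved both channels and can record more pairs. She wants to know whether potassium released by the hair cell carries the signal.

**Question 1. What must she establish first, and how?**

She must show that the hair cell remained sealed during those sweeps. Otherwise, depolarizing commands eject pipette K+ onto the calyx and can imitate both components, even in glutamate antagonists.

Using presynaptic traces without leak subtraction, she divides holding voltage by holding current. Usable seals exceed roughly 100 MΩ. She checks that ±10 mV steps around −100 mV evoke membrane capacity transients. She then plots current against offset-corrected voltage. An intact cell shows nonlinear activation and has tail currents, while failure gives a straight line through the origin. Shape decides this, because the two conductances can be similar in size.

**Question 2. What can the calyx trace add?**

Symmetric onset and offset jumps suggest ejection. A real response from a hyperpolarized holding potential develops gradually, drops sharply at repolarization and decays in several phases. She should also step the calyx by +10 mV and fit its slow relaxation. A time constant within about 10% of the evoked one supports the artifact.

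These guides come from limited young mouse recordings in which ejection was inferred, so she should compare her own traces before and after any seal loss. Presynaptic evidence counts most, and partial failures may be subtle. She excludes sweeps that fail or lack a presynaptic record.

**Question 3. How does she test the mechanism in intact pairs?**

She measures end-of-step current (Iss) and immediate tail current (Itail), correcting their voltages for series resistance. She calculates G = (Iss − Itail)/(Vss − Vtail), then Erev = Vss − Iss/G. If K+ accumulates, Erev should depolarize as outward current grows. In separate pairs, 15 mM 4-aminopyridine and 30 mM TEA in the hair cell pipette should nearly eliminate both cells' evoked currents. Calyx action currents appearing without delay in the hair cell would support fast coupling too.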